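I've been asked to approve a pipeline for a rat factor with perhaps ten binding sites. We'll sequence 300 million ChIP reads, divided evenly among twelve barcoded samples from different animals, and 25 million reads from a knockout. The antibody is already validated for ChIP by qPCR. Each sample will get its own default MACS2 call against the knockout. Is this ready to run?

My first thought is a poor antibody, but the validation covers that.

The totals also catch my eye, with so much more sample than control. When a program has to scale away a large difference, I can't assume it acts as though less had been collected. With sparse binding, MACS2 can lose about half the peaks that control-sized random subsets reveal. Why is unknown, but the problem concerns a ChIP file far deeper than its control within a single call.

No call here has one. Dividing 300 million by twelve gives 25 million per sample, which matches the knockout, and the samples are never merged. Subsampling would only throw away useful reads.

I'll approve the pipeline as written: each complete sample against the knockout at q = 0.05, followed by the normal comparison of peaks between animals.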